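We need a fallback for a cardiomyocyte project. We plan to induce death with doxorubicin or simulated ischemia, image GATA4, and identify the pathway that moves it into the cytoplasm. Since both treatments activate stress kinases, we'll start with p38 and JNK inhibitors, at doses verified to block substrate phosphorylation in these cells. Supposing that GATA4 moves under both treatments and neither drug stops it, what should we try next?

Underdosing would be most people's first thought, but your phosphorylation check excludes it.

Step back to how the candidates were chosen: two lethal treatments displace a protein, so something common to them is presumed to control it. But nuclear proteins can also turn up in the cytoplasm of dying cells nonspecifically, and this is indistinguishable from regulated exit when you watch only one. Either of your GATA4 shifts might be of that kind. A larger inhibitor panel could then consume months and yield only drugs that keep cells alive.

I'm raising a possibility here, based on the fact that release can be selective for one stimulus and not for another. TNF plus Smac mimetic, for instance, dislodges RARγ but not RARα, whereas TNF with cycloheximide and z-VAD dislodges the two alike.

Your next experiment should therefore image a second protein under both treatments. GATA6 is a candidate if it is nuclear at rest, but since it may share GATA4's regulation, include an unrelated soluble nuclear protein of similar size. Match the labeling and sample before rupture, judging each shift against untreated variation. Where everything moves, use an inert nuclear reporter before calling it leakage. Where GATA4 moves and a comparator stays, resume the pathway search for that treatment by itself.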